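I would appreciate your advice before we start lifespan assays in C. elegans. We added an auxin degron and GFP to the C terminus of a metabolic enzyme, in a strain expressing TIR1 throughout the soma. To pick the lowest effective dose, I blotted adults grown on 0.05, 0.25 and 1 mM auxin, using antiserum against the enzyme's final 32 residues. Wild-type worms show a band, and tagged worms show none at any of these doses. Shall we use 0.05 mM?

Hold off until you have blotted tagged worms grown without auxin. Three empty lanes could mean that every dose works, or that the antiserum cannot bind the tagged enzyme. Antibodies to a short terminal peptide may need its free end, which the fusion lacks however thoroughly you boil the worms. Evidence on how often this happens is scant, so your own control must decide.

1. Run wild-type and tagged worms, with and without auxin, on paired blots. Use your antiserum on one and an antibody against an internal region on the other.
2. Find the fusion in untreated tagged worms, at the wild-type apparent mass plus the entire tag. If only the internal antibody reveals it, switch to that antibody. If neither does, resolve expression before choosing a dose.
3. Repeat the titration with an antibody that sees the fusion. For each dose, take 1 − (treated / untreated), using tagged worms and loading-corrected signals in the linear range. Include dilutions of untreated tagged extract to define the detection limit, and watch for smaller fragments that persist.

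Then choose the lowest dose that reduces the verified band as far as your experiment requires.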